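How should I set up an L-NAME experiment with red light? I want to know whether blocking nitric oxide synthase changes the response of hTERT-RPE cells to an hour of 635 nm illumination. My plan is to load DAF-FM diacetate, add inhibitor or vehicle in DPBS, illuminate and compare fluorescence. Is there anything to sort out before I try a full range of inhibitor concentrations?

First make sure there is a response to inhibit. In plain DPBS, these cells show no detectable light response, so vehicle and inhibitor would both look unresponsive. With 8 mM pyruvate, expect an immediate rise of around 15%. Succinate sends the signal downward instead. Leaving out pyruvate also cuts the baseline severalfold, and the explanation for these differences is still open.

Add 8 mM sodium pyruvate to your DPBS. Give vehicle and every inhibitor concentration their own exposed and foil-covered wells on the same plate. Read immediately and an hour later, then compare the exposed-minus-covered differences between treatments. The vehicle's rise should clearly exceed the raw scatter among its covered wells.

If you prefer glucose, I can't promise it behaves like pyruvate. Run it beside pyruvate and plain DPBS, each lit and covered, including cell-free wells with free DAF-FM. Keep it if it gives a rise that needs cells.

Because your conclusion concerns nitric oxide itself, confirm it with an independent assay. Start the inhibitor series in pyruvate once the vehicle wells show a clear rise.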